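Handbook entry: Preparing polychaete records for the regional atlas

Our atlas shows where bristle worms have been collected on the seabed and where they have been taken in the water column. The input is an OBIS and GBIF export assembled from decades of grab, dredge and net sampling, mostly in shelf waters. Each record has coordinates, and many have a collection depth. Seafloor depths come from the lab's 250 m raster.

Grabs and dredges sample exactly at the bottom, so a slight error in position, depth or raster can put a sound record underground. In shelf-heavy compilations, deleting everything deeper than its pixel can remove about half of the records with depths, and as few as one survivor in twenty may be benthic.

1. Divide the region at the 500 m contour, and exclude records on the shallow side that report more than 500 m. This catches gross contradictions, typically a fraction of a percent, but misses errors within a zone.
2. Give depthless records a zone from their coordinates and mark them. They still contribute to coverage and richness maps.
3. For the others, calculate d = collection depth − raster depth, both positive downward. Choose a tolerance t from the stated depth accuracy. Assign planktonic for d < −t, benthic for |d| ≤ t, and below the seafloor for d > t. Tally coastal records lacking a pixel on their own, since they cannot be tested.
4. Try this on a random subset before quoting a loss. Labs have had mixed results, and worms may behave differently from an all-taxon download.
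5. Leave below-seafloor records out of the habitat split but keep them on file, because disagreement with a raster does not prove error. Report their count apart from step 1, since a combined total would hide which check caused the loss.
6. Map the flags and tabulate them by source, station, decade and zone, as one station can take a whole species list with it. Small offsets suggest resolution mismatch, while large or constant ones suggest faulty metadata.
7. Repeat with several values of t and record the counts. Widening it is not guaranteed to recover much.
8. Look up where known bottom dwellers, such as adult lugworms, landed. The labels describe position only, and filtering can make well-sampled seabed look neglected.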